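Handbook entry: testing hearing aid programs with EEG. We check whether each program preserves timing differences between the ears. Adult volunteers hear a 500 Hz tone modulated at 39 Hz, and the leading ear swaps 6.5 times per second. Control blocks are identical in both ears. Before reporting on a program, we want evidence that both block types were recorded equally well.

1. Raise the modulation to 78 Hz before comparing envelope responses. The swap response has a sixth harmonic at exactly 39 Hz, but its harmonics have largely faded by the twelfth.
2. Do not fail existing swapping blocks for a larger 39 Hz peak. Although a single phase change can suppress that response, regular swapping may inflate the measurement through this harmonic.
3. Look for peaks 6.5 Hz either side of the modulation rate, because this explanation is unproven and aided listening may differ. If swapping produces them, judge quality from nonharmonic noise bins and rejection rates.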